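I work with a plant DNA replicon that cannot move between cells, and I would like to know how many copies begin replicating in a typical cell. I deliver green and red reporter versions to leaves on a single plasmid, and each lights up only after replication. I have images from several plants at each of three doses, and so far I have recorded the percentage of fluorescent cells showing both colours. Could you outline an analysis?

The usual approach converts the double-positive fraction f into a Poisson mean with λ = 4 artanh(f), but this assumes that both colours found lineages equally often. A shared plasmid only equalises delivery. If one colour starts less often, doubles become scarce and the estimate can fall to about half the true value. On its own, f gives a lower bound.

1. Return to the images and count green-only (G), red-only (R) and double-positive (B) cells for every repeat and dose. This matters most, because it lets you estimate founder number and colour share together.

2. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). These follow because the fraction of red-positive cells without green is exp(−λg), and vice versa. The total is λ = λg + λr and the green share is p = λg/λ. Comparing all green cells with all red cells would understate the imbalance.

3. Where repeats agree on λ, fit one λ per condition, allowing each repeat its own p, since shares vary even with one construct. Maximise the sum over repeats of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr). Here Pg = (exp(pλ) − 1)/(exp(λ) − 1), and Pr uses 1 − p in place of p.

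4. Obtain intervals by resampling whole plants. The rarer single-colour class limits precision, and if it is empty there is no finite upper bound. Report p, λ and the mean per fluorescent cell, λ/(1 − exp(−λ)).

5. Validate across conditions, because any single sample fits exactly. Check co-delivery with non-replicating reporters, compare your construct with separate plasmids, and span a tenfold dose range. A steady λ argues against delivery being limiting.

The result assumes independent Poisson founders and no spread. It is an average of detectable lineages, so individual cells may hold more.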